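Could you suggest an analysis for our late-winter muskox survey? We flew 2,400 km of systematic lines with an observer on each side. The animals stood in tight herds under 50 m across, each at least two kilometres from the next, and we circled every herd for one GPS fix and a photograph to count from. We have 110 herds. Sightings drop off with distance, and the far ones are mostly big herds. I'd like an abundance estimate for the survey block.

Use ordinary distance sampling, with herd size as a covariate.

Fewer, larger sightings at long range can be an artefact when animals form diffuse aggregations that observers carve up close to the aircraft and run together in the distance. A detection correction then adds animals already recorded. Your herds are compact, kilometres apart and each fixed once, so a herd is the same unit wherever it lies. Your pattern is what overlooking small, distant herds produces, and it should be corrected.

First, measure the perpendicular distance from each fix to the flight line. Leave circling out of the effort, and exclude any herds noticed only while circling. If a herd ran before you fixed it, use its original location where you can.

Second, inspect a histogram of the distances and trim the sparse tail at a distance w. If the windows left a blind zone beneath the aircraft, left-truncate and use the width you could actually search.

Third, fit half-normal and hazard-rate models with log herd size. Try observer or light conditions as well, but keep the models small with 110 sightings. Compare AIC values and check the fit, particularly at short distances.

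Fourth, take each herd's count, s, and its fitted average detection probability within the searched width, p. Calculate density as D = Σ(s/p)/(2wL), where L is the length flown on effort. Multiply by the block's area for abundance. Check that no single herd with a tiny p drives the answer.

Fifth, bootstrap entire lines, refitting the model in every replicate, so that your confidence interval includes both patchy distribution and uncertainty in detection.

Finally, state that the estimate assumes herds at the nearest visible distance were always seen. If some were missed there, it will be low. You can test this on the next survey by seating two independent observers on the same side.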